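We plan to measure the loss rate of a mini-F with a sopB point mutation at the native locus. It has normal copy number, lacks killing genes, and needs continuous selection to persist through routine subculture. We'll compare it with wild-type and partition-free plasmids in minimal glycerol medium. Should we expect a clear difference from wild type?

A replication defect would be the obvious confounder, but normal copy number argues against it.

Judging a protein by a final outcome can miss damage when the remaining activity still gets the job done. T cells, for instance, respond normally to plentiful peptide on cells with fewer display molecules, probably through saturation. Moderately weakened SopB can likewise look normal when encoded beside its centromere.

That requires the plasmid to remain stable, however, and yours already disappears without selection. Supplying the operon separately would add little. Expect a clear difference, perhaps approaching the partition-free rate. Go ahead as planned, sampling at zero, five, ten and twenty generations, and report loss per generation beside both controls.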